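Dear colleague,

Stripes coated with 10 µg/mL of the guidance protein EphB1 repel embryonic cortical interneurons, while striatal neurons lie across them as though nothing were there. At 50 µg/mL, the striatal cells collect on the stripes. The lower dose probably signals too weakly to stop them.

Immunologists meet something similar with an antibody that recognises one variant of the receptor CD16A. It stains donor cells well, yet engineered cells bearing that variant can look negative, probably because they carry fewer receptors. In each case, success with the responsive population lends false authority to a blank from the other. Now consider your plan.

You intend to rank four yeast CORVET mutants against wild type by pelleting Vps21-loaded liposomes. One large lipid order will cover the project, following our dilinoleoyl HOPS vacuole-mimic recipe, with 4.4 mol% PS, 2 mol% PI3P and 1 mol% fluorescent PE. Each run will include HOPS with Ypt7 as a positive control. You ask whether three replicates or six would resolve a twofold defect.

Neither is likely to, because your conditions were tuned to a different protein. When even the reference sample is below its threshold, repetition merely measures background more precisely. HOPS will behave like the interneurons or the donor cells and reassure you, while wild-type CORVET sits near the floor with its mutants. You could miss every real defect. The immunologists can turn to sequencing, but you need a functional signal.

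Yeast CORVET requires about 10 mol% PI3P to tether efficiently, so order five times what you had budgeted. Lower PC to 37.6 mol% and leave everything else alone. Please don't economise with plain dilinoleoyl PC/PE, which fails even at high PI3P. First run wild type in triplicate against buffer-only and Rab-free controls. Once it clearly exceeds them, use that signal and its scatter to choose your replicate number.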